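On rich yeast extract sucrose agar, a mould missing its regulator LaeA still makes the pigment atromentin, possibly by another activating route. On leaner agar it needs LaeA to do so. In general, a permissive environment can make a missing function look present.

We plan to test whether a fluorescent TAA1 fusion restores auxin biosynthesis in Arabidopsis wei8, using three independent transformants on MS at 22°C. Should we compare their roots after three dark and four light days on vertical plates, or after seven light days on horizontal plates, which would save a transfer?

A rescue test needs a setting in which the unrescued organism fails. Otherwise even a useless replacement passes.

| Mould | Seedling |
|---|---|
| LaeA missing | TAA1 missing |
| Rich agar | Flat plates in light |
| Pigment still made | Root length roughly normal |
| Lean agar | Upright plates, dark then light |

Flat plates could therefore certify a dead fusion. The match is one of pattern only, as nobody knows why orientation and lighting matter.

Choose vertical plates, with three days of darkness and four of continuous light. This gives wei8 wandering roots and degenerating meristems. Because documentation is sparse, confirm the contrast with wild type and untransformed wei8 on every plate. A working fusion should restore both downward growth and organized tips.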